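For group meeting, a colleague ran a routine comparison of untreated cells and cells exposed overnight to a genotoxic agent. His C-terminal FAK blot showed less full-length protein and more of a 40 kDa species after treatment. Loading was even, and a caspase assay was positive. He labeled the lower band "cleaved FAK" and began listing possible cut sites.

The label goes beyond the evidence. Damaged cells can newly transcribe FRNK, a short protein corresponding to FAK's C-terminal portion, while losing FAK through a separate process. The bands then change in opposite directions just as they would after cutting, even with caspases active.

He should repeat the exposure in FAK-null cells, checking that their allele leaves the internal FRNK transcription unit functional. Appearance of the 40 kDa species there would show that it forms without FAK. Site mapping becomes worthwhile only if the species depends on the full-length protein.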